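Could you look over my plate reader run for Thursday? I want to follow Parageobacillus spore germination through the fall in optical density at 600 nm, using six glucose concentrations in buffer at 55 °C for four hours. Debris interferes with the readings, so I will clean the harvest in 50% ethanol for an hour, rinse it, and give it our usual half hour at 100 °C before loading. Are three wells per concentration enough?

Drop the boiling step before worrying about replication. Either ethanol or heat activates these spores, but ethanol followed by heat can leave 5% or fewer germinating, even after rinsing. Your curves could be flat at every concentration, however many wells you fill.

Keep the ethanol hour at 25 °C, wash four times with water, and load, including glucose-free wells. Triplicate wells are a reasonable start. Few strains have been examined, so first divide some harvest into untreated, ethanol-only, heat-only and ethanol-then-heat portions, and confirm their glucose responses under phase contrast.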